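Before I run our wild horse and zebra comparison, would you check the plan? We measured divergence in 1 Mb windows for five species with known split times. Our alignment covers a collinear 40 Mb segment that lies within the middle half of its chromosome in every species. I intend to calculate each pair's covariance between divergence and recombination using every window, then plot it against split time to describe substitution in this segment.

Go ahead with every window. Covariance can take the wrong sign for a chromosome's interior when fast-diverging, highly recombining ends are pooled with it. Your segment is already interior in every species, so there are no ends to remove, and trimming its edges would only waste data. Fit covariance against split time and halve the slope to estimate how substitution rate covaries with recombination. Resample the same blocks for all pairs to obtain an interval. Reports on the direction of interior trends are mixed, so check yours without presuming a sign.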